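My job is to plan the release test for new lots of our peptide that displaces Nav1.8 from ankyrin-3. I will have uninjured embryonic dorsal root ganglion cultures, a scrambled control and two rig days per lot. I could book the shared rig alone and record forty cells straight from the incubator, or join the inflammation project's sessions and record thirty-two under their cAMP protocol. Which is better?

More cells are tempting, but the first option asks whether something is needed while nothing is being demanded of it. A lightly worked system can lose a part and look normal. I remember that yeast storing fat only as steryl esters barely show the loss of seipin, a droplet assembly protein, until warmth makes them build more droplets, probably partly by increasing those esters.

My resting neurons would be the cool yeast, and I would reject good lots. Displacing Nav1.8 lowers conductance only once the neurons are sensitized or injured, probably because ankyrin then protects extra surface channels from removal. Eight more cells won't fix that.

I'll join the shared sessions and insist on this order: peptide for 24 hours, 250 µM 8-Br-cAMP for 30 minutes at 37°C, then immediate recording. I'll add a few unstimulated controls to confirm sensitization, and pass a lot when its confidence interval shows a reduction against stimulated scramble.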